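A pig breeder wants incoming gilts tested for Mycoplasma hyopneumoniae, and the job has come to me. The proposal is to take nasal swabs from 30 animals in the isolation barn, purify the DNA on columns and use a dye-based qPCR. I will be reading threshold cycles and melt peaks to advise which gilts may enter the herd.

A swab collects mucus, host cells and barn dust along with any bacteria, and a column does not always remove everything that hinders PCR. My flat curve could therefore mean either no target or a blocked reaction.

With one EvaGreen Mycoplasma ovipneumoniae assay in domestic sheep, inhibition makes undiluted nasal extracts miss most infections. The substance responsible is unidentified. For pigs, I will treat this as a possibility to test.

I will ask the veterinarian for deeper airway samples, since nasopharyngeal swabs help in sheep. Every extract will go in undiluted and diluted 1:10 in PCR-grade water, at 2 µl per 20 µl, and a correct melt peak with amplification in either will count.

I will also add about 100 copies to spare wells of negatives and clean buffer. A lost or clearly delayed spike shows inhibition. If 1:10 does not restore it, I will dilute further, re-extract or change assay.

I will clear no gilt until a conventional PCR for this species has cross-checked her deep sample, with any product sequenced.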